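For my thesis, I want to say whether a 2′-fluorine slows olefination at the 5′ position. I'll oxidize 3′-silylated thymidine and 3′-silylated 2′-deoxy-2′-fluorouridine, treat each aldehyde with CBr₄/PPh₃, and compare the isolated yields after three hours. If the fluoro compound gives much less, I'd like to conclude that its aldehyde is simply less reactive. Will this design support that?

I need to benzoylate the fluorouridine at N3, before freeing its 5′-hydroxyl, and follow that route's full conditions. Left unprotected, it gives scarcely any olefin and a very polar compound that longer or hotter reactions won't convert, probably through a uracil side reaction. My comparison would mistake lost material for slow chemistry. The benzoyl route gives about 50–55% over both steps, though other conditions may share the credit. I'll drop the rate claim and compare 0.1 mmol each of the N3-H and N3-benzoyl alcohols under identical conditions, with LC-MS after each step.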